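A diagnostic technician might assume that nasal swabs need no treatment until they arrive. However, their RNA-degrading enzymes work in transit. RNA collected directly into protease keeps for days, probably because those enzymes are eliminated. Collection alone doesn't end a sample's chemistry.

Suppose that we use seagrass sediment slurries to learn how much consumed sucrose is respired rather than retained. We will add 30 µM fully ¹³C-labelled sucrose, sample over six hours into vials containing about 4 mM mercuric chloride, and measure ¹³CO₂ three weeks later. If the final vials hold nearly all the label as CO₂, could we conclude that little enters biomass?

These vials also hold catalysts and substrate through a delay, so product may keep forming. Microbes replace the nasal enzymes, and sucrose the RNA. Because we measure the product, our reading would err upwards, understating retention.

The conclusion would be premature, since even this much mercury can leave cells respiring. Screen the vials as follows, remembering that a pass cannot prove low retention, because CO₂ made in storage can fill the gap left by carbon that entered biomass.

1. At each sampling, including zero, immediately freeze a paired, unpoisoned 2 ml at −20 °C.
2. Measure its remaining labelled sucrose by gas chromatography–mass spectrometry.
3. Multiply the labelled sucrose lost by twelve to find the most ¹³C that could have been respired.
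4. Exclude and report vials whose excess inorganic ¹³C overshoots this by more than the combined measurement error.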